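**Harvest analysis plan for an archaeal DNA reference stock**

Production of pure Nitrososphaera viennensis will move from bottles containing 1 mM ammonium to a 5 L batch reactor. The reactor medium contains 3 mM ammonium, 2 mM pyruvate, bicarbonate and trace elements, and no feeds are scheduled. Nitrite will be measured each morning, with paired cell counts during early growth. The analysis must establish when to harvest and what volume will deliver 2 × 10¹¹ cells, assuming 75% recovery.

Density will be estimated from nitrite in the ordinary way. That conversion becomes misleading when ammonium is raised without enough pyruvate to scavenge the resulting peroxide, because cells may then stop dividing while oxidation proceeds. The working requirement is pyruvate at half the total molar ammonium. This reactor needs 1.5 mM and contains 2 mM, so neither the medium nor the estimate needs adjusting.

1. The reactor will run at pH 7.5 with 0.5% CO2 in the sparge air. Nitrite and cell density will be recorded just after inoculation, and routine microscopy will include a check for bacteria.
2. Yield will be calculated from the early samples as the change in cells/mL divided by the change in nitrite concentration. A value near 3–3.5 × 10⁷ cells/mL per mM is expected, but the reactor's own value will be used.
3. Each morning, density will be calculated as starting density + yield × nitrite produced since inoculation.
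4. Harvest will take place once about 2.7 mM nitrite has formed, shortly before the ammonium is exhausted. At a planning yield of 3 × 10⁷, this corresponds to about 8.1 × 10⁷ cells/mL, ignoring the small inoculum.
5. The required volume will be the cell target divided by the product of density and recovery. On the planning figures, 2 × 10¹¹ ÷ (8.1 × 10⁷ × 0.75) is about 3,300 mL. This will be updated with the calibrated yield and the final nitrite reading.
6. A routine count at harvest will document the density of the material used for the stock. The report will list it with the yield, the nitrite produced and the volume processed.

A single 5 L batch should meet the target with culture to spare, and the run will proceed as designed.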